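Dear colleague,

Seeing two tree-building programs place a lake bacterium in the same genus, you might think its identity settled. But both read one sequence alignment, and among close relatives a few misaligned bases can misdirect them both. Exposing the error means going back and realigning.

Similarly, a DNA blot and sequencing can both indicate that a mutation replaced a mouse gene, although a normal duplicate remains beside it. Each sees only local structure, and the other chromosome supplies normal sequence anyway. Counting copies reveals the extra one. In each case, the useful test avoids what the others relied on.

Now to your project.

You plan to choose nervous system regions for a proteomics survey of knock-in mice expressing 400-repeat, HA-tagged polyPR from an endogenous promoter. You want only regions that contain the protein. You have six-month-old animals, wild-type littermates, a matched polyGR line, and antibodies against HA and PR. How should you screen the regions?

Staining with one antibody and confirming with the other would be natural, but would put both readings on one foundation. Whatever undermines a foundation misleads every test built on it. Fixed tissue would be your alignment, and the antibodies your two programs. If it offered too little accessible polyPR, you would discard regions that contain the protein.

This does happen with long, endogenously driven polyPR, even though identically tagged polyGR stains clearly. Unlike a misalignment, the fault is unexplained and has no demonstrated repair, so screen without sections.

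Dissect each region unfixed. Measure transcripts by quantitative RT-PCR, with one primer across an upstream exon junction and one in the tag. Homogenize a second portion in RIPA with 2% SDS, sonicate, and spin at 13,000g for 20 minutes at room temperature. Run a polyPR sandwich immunoassay on the supernatant, and choose regions that exceed wild-type background.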